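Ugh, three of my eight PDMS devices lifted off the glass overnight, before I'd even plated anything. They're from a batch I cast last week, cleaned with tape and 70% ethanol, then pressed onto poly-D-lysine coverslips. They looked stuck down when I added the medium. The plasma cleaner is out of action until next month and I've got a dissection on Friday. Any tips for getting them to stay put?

You can manage without plasma. Most likely the surfaces weren't completely dry or clean, since ethanol lingers in PDMS and dried coating residue prevents close contact. I'd work through these in order:

1. Dry everything thoroughly. Tape the devices, rinse in ethanol and then sterile water, and dry overnight in the hood or for two hours at 60°C. Wash coated coverslips three times in water, never finishing with PBS, and dry fully.

2. Check cure and flatness. If the PDMS feels tacky, bake it overnight at 65 to 70°C. Trim raised edges and punch burrs, then press down gently with forceps. Viewed from below, contact should look uniform, without silvery patches.

3. Fill gently. Let assemblies sit at 37°C for an hour, then add medium without wedging the tip into the channel, and keep the surrounding glass dry.

Test a few tonight, some on coated glass and some on clean, bare glass, leaving them filled in the incubator with unequal volumes. If only the bare ones hold, assemble that way and coat through the channels with 0.1 mg/mL poly-D-lysine overnight, washing thoroughly afterwards. If both lift, recast at 10:1 or borrow another lab's plasma cleaner or corona treater.

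For Friday, prepare 50% extra and fill them by Thursday, so failures show before you commit cells. Check your five survivors for leaks too.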